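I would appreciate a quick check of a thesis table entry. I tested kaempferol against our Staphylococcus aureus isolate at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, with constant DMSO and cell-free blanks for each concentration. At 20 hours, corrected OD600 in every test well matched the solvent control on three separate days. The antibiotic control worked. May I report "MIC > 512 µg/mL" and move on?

Yes, you may. That statement can mislead when it rests on one or two high doses, because some flavonols can inhibit at a lower concentration and lose their effect at two to four times the MIC. You covered 2–512 µg/mL in twofold steps and found growth at each, so you skipped no dilution where such a window could hide. Kaempferol results vary among strains and laboratories, and you have already checked your own isolate. Report "MIC > 512 µg/mL," give the range and the 20-hour reading time, and move on.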